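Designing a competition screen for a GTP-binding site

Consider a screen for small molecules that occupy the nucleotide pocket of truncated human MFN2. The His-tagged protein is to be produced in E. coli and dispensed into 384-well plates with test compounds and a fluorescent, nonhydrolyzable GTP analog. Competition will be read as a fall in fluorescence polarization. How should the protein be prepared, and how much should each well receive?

A competition assay needs sites that the probe can reach. A typical GTPase purification, with 400 mM NaCl and 5 mM MgCl₂, delivers this protein mainly as dimers containing bacterial GTP or GDP. The GDP departs slowly, so probe binding reflects exchange as well as affinity. Adding more protein to improve a weak signal also adds more unlabeled nucleotide. The effective correction is made during purification.

1. Break the cells in 1 M NaCl at pH 7.5 with no magnesium, and maintain those conditions while loading, washing and eluting the Ni-NTA resin.
2. Dialyze the pool overnight against 800 mM NaCl. This buffer, and any used to remove the tag, must also lack magnesium.
3. Run gel filtration in 20 mM HEPES at pH 7.5, 150 mM NaCl, 5 mM MgCl₂ and 1 mM DTT. The product is empty monomer that can bind nucleotide.
4. Verify each lot by denaturing a known amount and measuring GDP and GTP against standards by HPLC at 254 nm. Separately, confirm the mass of untreated protein by gel filtration with light scattering. A monomer peak alone is insufficient, because the stripped protein takes up GDP without dimerizing.

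Next, titrate the protein against a fixed, low concentration of probe, allowing the signal to settle. Apparent capacity can be only about one site for every two molecules even after stripping, so total protein concentration is an unreliable measure of available sites. Use wells containing excess unlabeled GDP to define full competition.

A counterscreen with truncated human MFN1 can use ordinarily purified protein. Other GTPases in a selectivity panel should first undergo step 4, and this purification is the first thing to try for those that contain nucleotide.

For the MFN2 screen, fill the plates from a verified empty lot at a subsaturating concentration chosen from its own binding curve.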